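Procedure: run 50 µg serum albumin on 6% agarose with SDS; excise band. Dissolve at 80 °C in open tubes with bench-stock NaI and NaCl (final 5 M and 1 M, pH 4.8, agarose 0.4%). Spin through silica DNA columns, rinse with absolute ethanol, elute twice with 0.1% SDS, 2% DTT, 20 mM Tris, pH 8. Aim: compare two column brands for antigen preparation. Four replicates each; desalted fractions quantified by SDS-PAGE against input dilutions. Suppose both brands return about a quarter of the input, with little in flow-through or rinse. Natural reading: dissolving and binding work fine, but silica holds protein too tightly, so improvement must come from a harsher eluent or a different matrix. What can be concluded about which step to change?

A quarter recovered, with little in the flow-through or rinse, puts the rest on the silica only if the albumin reached the column in a form my gel would count. The input dilutions skipped excision and dissolution, so I haven't established that.

Could it be capacity or the rinse? Overloading, or SDS preventing binding, should leave albumin in the flow-through, and ethanol stripping should leave it in the rinse. Assuming desalting recovers it, neither fits. Agarose at 0.4% in hot, concentrated iodide should stay dissolved, though residue could precipitate in ethanol and trap protein. Heating at pH 4.8 might nick the chain, but brief exposure shouldn't destroy three quarters of it.

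The NaI is there as a chaotrope, but it also oxidizes to iodine in air and light. Mine is bench stock, and I am heating it, acidified, in open tubes with no reductant. Would a trace matter? I have about 0.75 nmol of albumin. In an illustrative millilitre of 5 M iodide, oxidation of just 0.01% gives 250 nmol of iodine, a roughly 300-fold excess. That could iodinate tyrosines, oxidize sulfur residues and tryptophan, and cleave or aggregate the protein. The DTT arrives only at elution, when it can reverse disulfides but little else.

Damaged albumin could stick to the column or vanish from the expected band in every fraction. Both brands would suffer alike, and replicates would agree. Even if harsher elution helped, I might be recovering a chemically altered antigen.

So I can't conclude that elution is at fault, and iodine damage is my leading, unmeasured suspect. I'll change dissolution first, using fresh NaI with about 10 mM DTT in capped tubes alongside the present method, keeping columns and eluent fixed. I'll run a desalted pre-column aliquot from each beside the eluates, to see whether the loss precedes the silica.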